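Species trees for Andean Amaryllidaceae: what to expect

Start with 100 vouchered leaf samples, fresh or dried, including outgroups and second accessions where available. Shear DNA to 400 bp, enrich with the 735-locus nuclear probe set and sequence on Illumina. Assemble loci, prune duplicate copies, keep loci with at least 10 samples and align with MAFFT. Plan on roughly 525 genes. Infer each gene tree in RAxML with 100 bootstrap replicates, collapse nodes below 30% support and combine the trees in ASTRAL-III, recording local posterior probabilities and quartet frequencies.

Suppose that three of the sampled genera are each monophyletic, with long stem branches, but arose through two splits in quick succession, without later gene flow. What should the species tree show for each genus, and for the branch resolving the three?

Each genus should form a clade with local posterior probability at or near 1. The branch uniting two of the three should be very short in coalescent units, with substantial gene tree conflict and possibly weak support.

Long stems give lineages time to coalesce within each genus and accumulate shared substitutions, so most informative gene trees will recover the genera. The brief interval between the two splits allows little of either. Incomplete lineage sorting therefore produces all three resolutions, with the true one slightly above a third and, without gene flow, the other two about equal. For illustration, a branch of 0.1 coalescent units gives quartet frequencies of roughly 40%, 30% and 30%. Several hundred informative genes could turn that small excess into a high posterior, whereas a much shorter branch may remain unresolved.

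Could loci present in as few as 10 samples distort this? ASTRAL scores each gene only on the quartets it contains, so a locus lacking one of the genera simply casts no vote on their branching order. Distortion would require recovery to favour loci with a particular history, or almost no overlap among genera. Capture failure mostly reflects DNA quality and probe divergence, and all samples share one probe set, so neither is likely. Sparse loci just contribute less information.

Expect three firmly supported genera joined in a near-trichotomy, and report the quartet frequencies beside the posterior for that short branch.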